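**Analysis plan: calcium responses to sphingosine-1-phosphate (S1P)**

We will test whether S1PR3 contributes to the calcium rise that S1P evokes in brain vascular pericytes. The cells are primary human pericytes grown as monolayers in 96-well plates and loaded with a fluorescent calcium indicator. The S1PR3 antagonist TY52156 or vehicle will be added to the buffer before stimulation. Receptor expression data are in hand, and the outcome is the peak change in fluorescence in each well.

**Basis for the antagonist choice.** Selectivity labels become doubtful when a drug characterized on mammalian receptors is added to the water around a nonmammalian embryo. In zebrafish, limited evidence indicates that 100 µM TY52156 acts on S1pr1, that 50 µM VPC23019 blocks four subtypes, and that 50 µM JTE013 does not rescue S1pr2 overexpression. Drugs for those embryos should be chosen by which receptors' overexpression phenotypes they rescue. Our cells carry human receptors and are directly exposed to the buffer, so the published pharmacology applies. We will use TY52156 as an S1PR3 antagonist with the ordinary controls.

**Procedure and analysis.**

1. We will confirm S1PR3 expression from the existing data and record which other subtypes are present.
2. We will run an S1P concentration series and select a concentration giving a clear but submaximal response.
3. We will preincubate cells with a TY52156 dilution series spanning its published cell culture range, up to 10 µM. Solvent will be equal in all wells, and treatments will be distributed across each plate.
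4. We will include antagonist-only wells and wells stimulated with an unrelated agonist, such as ATP, to detect general suppression of calcium signaling.
5. We will calculate each response as (peak fluorescence − baseline) / baseline and subtract the response to buffer alone. Percent inhibition will be 100 × (1 − response with antagonist / response with vehicle).
6. We will average replicate wells within each independent culture, fit an inhibition curve, and report estimates with confidence intervals across cultures.
7. We will check the main finding by S1PR3 knockdown, as we would for any conclusion based on one inhibitor.

**Interpretation.** Concentration-dependent inhibition of the S1P response, with the unrelated response preserved, will be read as evidence that S1PR3 contributes. Any remaining response may reflect incomplete blockade or another subtype, and we will report it without assigning it to a receptor.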